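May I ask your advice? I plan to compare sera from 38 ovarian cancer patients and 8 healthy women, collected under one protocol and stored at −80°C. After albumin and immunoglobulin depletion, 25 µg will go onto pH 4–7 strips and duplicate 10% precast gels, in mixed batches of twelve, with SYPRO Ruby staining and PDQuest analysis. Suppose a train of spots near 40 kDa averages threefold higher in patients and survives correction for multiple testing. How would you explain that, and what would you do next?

I'd read that as a real increase in an abundant serum glycoprotein, most likely the haptoglobin beta chain, and I'd identify it next.

The position fits, since that chain runs near 40 kDa and its differently sialylated forms make a train within your pH range. Haptoglobin is also an acute-phase protein, so a threefold rise in cancer patients is quite plausible.

Could day-to-day handling or gel variation produce it? That would have to track with diagnosis, but your sera share one protocol, and patients and controls run together on duplicate precast gels. Such variation should add scatter to both groups, and would hardly raise one train threefold in patients alone.

So I'd excise several spots for LC-MS/MS, then measure the identified protein by immunoassay in undepleted serum. After that, I'd test an independent set with more healthy women, early-stage cancers, benign ovarian masses and inflammatory conditions, alongside CA-125 and CRP. That will tell you whether the increase offers diagnostic information beyond a general inflammatory response.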